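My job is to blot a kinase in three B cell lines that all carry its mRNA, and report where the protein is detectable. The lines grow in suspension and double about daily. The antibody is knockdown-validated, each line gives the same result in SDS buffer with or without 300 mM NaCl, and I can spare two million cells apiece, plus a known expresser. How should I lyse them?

I may end up with message but no band, so my report will depend on what the extraction yields. Poor recovery can make a scarce molecule seem missing altogether. RGC-32 does this in B cells, where adding salt to 4% SDS reveals expression that otherwise goes unseen.

For salt to rescue my kinase, though, its signal would have to respond to salt, and in these very lines it doesn't. That is just the circumstance in which the standard buffer should be kept.

I'll wash twice in cold PBS, lyse each pellet in 100 µL of ordinary 4% SDS sample buffer, sonicate, heat and load equal cell equivalents. Any empty lane goes down as undetectable under the conditions tested.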